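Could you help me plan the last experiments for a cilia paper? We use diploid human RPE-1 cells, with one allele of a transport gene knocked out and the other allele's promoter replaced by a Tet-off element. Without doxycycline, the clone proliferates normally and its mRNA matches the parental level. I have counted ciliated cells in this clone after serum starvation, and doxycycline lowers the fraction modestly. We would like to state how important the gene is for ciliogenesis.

The measurement most likely to change your conclusion is ciliation in the parental line. Your clone has lost an allele and its native regulation, so it could be a partial mutant before treatment, even with normal mRNA and proliferation. The modest drop might be the remainder of a much larger effect. How often this happens is not well established, so test your own line.

1. Make a rescue line by integrating the gene, with its own promoter and downstream sequences, into your clone. Human regulatory elements can be distant, so you may need a large genomic fragment.

2. Choose a doxycycline dose that reduces the transcript while largely preserving growth.

3. Starve and score the parental, conditional and rescue lines together, each with and without drug, in several independent cultures.

4. Take the ciliated fractions of the untreated parent (W), untreated clone (U) and treated clone (R). If the drug changes the parent, divide R by the parent's treated-to-untreated ratio. Report the baseline U/W, the repression effect R/U and their product, the total R/W.

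5. Read the baseline before anything else. If its confidence interval rules out a meaningful difference from 1, your original comparison stands. If it is low and the rescue line recovers, the gene supports ciliogenesis however little doxycycline does. If there is no recovery, consider a second mutation, an effect of the cassette or a defective rescue construct.

6. Repeat with an independently derived clone. Mild heat stress on untreated cells may also reveal weakness that routine culture conceals.

7. Include a heterozygous knockout if you need to distinguish gene dosage from regulation, since rescue restores both.

In the paper, note that even R/W may understate a complete knockout. Until you have the parental counts, claim only that doxycycline changes ciliation in this clone by R/U.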